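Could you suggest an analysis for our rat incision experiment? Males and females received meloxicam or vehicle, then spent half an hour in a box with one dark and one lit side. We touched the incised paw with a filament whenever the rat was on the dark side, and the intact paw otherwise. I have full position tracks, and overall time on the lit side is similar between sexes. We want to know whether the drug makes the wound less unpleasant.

These tracks arise from a liking for darkness combined with any learning to avoid the painful touch. In mice, limited evidence suggests that one protocol can teach males but not females despite similar totals, so check your rats. Subtract each animal's percent time in light during the first five minutes from that during the last five. Within each sex, confirm that vehicle rats prefer darkness overall yet shift toward light. Compare drug and vehicle shifts only where they do, calling a failing sex inconclusive. Pool only if both pass and behave similarly.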